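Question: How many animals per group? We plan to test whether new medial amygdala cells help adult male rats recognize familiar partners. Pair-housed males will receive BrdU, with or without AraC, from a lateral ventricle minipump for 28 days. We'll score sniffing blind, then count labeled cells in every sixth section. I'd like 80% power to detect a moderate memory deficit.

Best answer: Your power calculation assumes that a drug released in one place will work in another. Anything spreading through tissue can be removed along the way, so a steady source may supply its neighbors well and leave distant cells almost untouched, however long it runs.

Your source is the ventricle, and the medial amygdala lies well off to the side. In rats, ventricular BrdU and AraC act mainly on periventricular progenitors, and appear neither to label nor to reduce new cells in your target, probably because they are cleared first. The evidence is qualitative, but expect nearly blank controls and little cell loss. Normal memory would then look like proof that the cells are dispensable, and more rats would only make that mistake more convincing.

So budget for a pilot first. Remove BrdU from the pumps and inject it intraperitoneally in both groups, once daily throughout treatment. General practice suggests 50–200 mg/kg; take the lowest dose that gives reliable counts without impairing growth. Count the amygdala and the anteroventral periventricular nucleus, calculating knockdown in each as 1 − (mean AraC count ÷ mean vehicle count). If neither falls, check delivery and dose. If only the periventricular count falls, consider local infusion, validated in turn. Choose your group size once you have shown knockdown in the amygdala itself.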